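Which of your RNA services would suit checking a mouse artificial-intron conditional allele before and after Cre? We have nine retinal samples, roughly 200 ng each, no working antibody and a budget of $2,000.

I'm an AI assistant and don't offer lab services, but I'd ask a core or vendor for targeted RT-PCR with long-read amplicon sequencing, plus RT-qPCR. Together they show whether the allele splices normally before Cre and loses functional transcript afterward. Expect very roughly $600 to $1,200 if you do the PCRs yourself, and get quotes for full service.

I'm assuming three wild-type, three homozygous Cre-negative and three Cre-positive retinas. If you have no wild type, add some, since you need it to show that the intron is harmless.

1. Check RNA quantity and integrity with high-sensitivity assays, and treat with DNase, because genomic DNA can mimic intron retention.
2. Reverse transcribe about 80 ng per sample, set aside a little for no-RT controls, and freeze the rest.
3. Amplify from at least one exon upstream of the targeted exon to one downstream. Send the products for nanopore sequencing, typically $15 to $50 each. Submit the whole cleaned reaction and request raw reads, since a consensus hides minor isoforms.
4. Run qPCR across the junction formed when the artificial intron is removed, from the split exon's downstream half into the next exon, at a distant junction, and for two reference genes. Use these for abundance, since amplicon sequencing favors shorter products.

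Before Cre, you want wild-type splicing and levels. With or without Cre, the cassette's donor can splice straight to the next exon and drop that downstream half, which the distant assay can miss. Only some alleles do this, so check your reads for it. After Cre, you want the correct junction depleted, with no substantial in-frame skipped product. Total RNA may fall less if nonsense-mediated decay is inefficient.

Choose low-input, stranded mRNA-seq instead if you also want downstream expression changes. About 30 million read pairs typically costs $150 to $300 per sample, which could exhaust your budget while covering your junction thinly. Avoid 3' counting services, which will probably miss the insertion site.

If Cre acts in only one retinal cell type, its neighbors can mask an excellent knockout. In that case, use sorted cells or junction-specific BaseScope on sections. Should you later need protein evidence, targeted mass spectrometry on fresh tissue works without an antibody.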